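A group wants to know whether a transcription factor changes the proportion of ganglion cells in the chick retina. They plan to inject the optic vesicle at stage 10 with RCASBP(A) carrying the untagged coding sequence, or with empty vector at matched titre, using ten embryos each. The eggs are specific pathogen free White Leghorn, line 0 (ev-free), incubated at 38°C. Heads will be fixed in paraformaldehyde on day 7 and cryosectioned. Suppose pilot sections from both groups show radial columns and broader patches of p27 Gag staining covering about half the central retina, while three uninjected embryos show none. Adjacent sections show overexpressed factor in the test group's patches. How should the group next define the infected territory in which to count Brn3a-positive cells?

The pilot shows radial columns and broader patches, which is what you would expect from a replicating virus that passes to a progenitor's descendants and spreads to dividing neighbours. With about half the central retina stained, there should be plenty of tissue to count. What matters is whether p27 marks that tissue fairly in both groups.

Endogenous viral proteins can make Gag staining misleading in chickens. However, these are ev-free, pathogen-free eggs, and all three uninjected embryos are blank, so there is little reason to doubt the signal or bring in a different marker.

RCAS can also lose its insert while continuing to make Gag. If that were widespread here, you would expect p27 patches without excess factor, whereas the adjacent sections show overexpression in those patches. Outlining territory with the factor itself would be worse, because it cannot reveal the empty vector infection and also detects endogenous protein. Adding a tag would mean rebuilding a virus that appears to work.

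Timing deserves a little more thought. Ganglion cells are born early, and this virus needs dividing cells, so a patch infected late could contain ganglion cells that escaped it. Injection at stage 10 precedes their birth, which limits the problem, although secondary spread may still dilute an effect. Selecting only individually p27-positive cells would mean assigning cytoplasmic staining to tightly packed nuclei, so whole columns are the more dependable unit.

Position could mislead too, since differentiation proceeds from centre to periphery, but you have enough central infection to compare equivalent regions.

I would go ahead and define the territory by p27 in both groups, co-staining the counted sections for Brn3a and nuclei. Outline full-thickness central patches, and express Brn3a-positive cells as a fraction of all nuclei within them, giving one value per embryo. As precautions, draw the outlines blind to group with the Brn3a channel hidden, and follow staining in the cell layers, because infected axons can run across uninfected retina. I am confident this is a sound definition, and the pilot gives no reason to delay counting.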